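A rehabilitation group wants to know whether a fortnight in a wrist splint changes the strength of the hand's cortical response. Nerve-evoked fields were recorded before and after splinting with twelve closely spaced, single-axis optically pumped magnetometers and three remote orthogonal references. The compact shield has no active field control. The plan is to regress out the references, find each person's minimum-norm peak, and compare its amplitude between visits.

**1. What could undermine the comparison between visits?**

Interference that survives regression can bury the response and move its apparent peak. The group would then be comparing noisy amplitudes from the wrong piece of cortex.

**2. What should happen before amplitudes are extracted?**

After removing bad channels and regressing, try first-order homogeneous field correction. For each recording, form M = I − N pinv(N), with one sensor's unit orientation per row of N, and multiply the data by it. Sensor amplitudes may halve. Using the lead field ML instead of L, with three fewer dimensions in the inversion, lets the model account for that attenuation, so source amplitudes should suffer much less.

**3. Since amplitude is the outcome, isn't the pipeline that preserves it safer?**

No, because detecting change depends on signal relative to noise. Run both pipelines on the same data, dividing the absolute peak-minus-baseline mean difference by the baseline standard deviation. Adopt correction for both visits if this improves across people at sensor and source levels, with anatomically sensible peaks. Ideally, decide on trials set aside from the splinting analysis.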